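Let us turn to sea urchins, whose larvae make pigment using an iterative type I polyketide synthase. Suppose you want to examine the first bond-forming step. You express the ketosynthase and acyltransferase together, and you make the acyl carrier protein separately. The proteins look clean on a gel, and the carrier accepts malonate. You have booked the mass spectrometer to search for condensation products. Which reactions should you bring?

Bring one with the urchin carrier and one with *E. coli* acyl carrier protein, at equal holo concentrations, plus controls lacking ketosynthase activity. A detached carrier may load beautifully and still give no product with a healthy ketosynthase. A naturally independent carrier can work where new boundaries and longer incubations don't. That isn't established for urchins, but checking is cheap.

Verify that both carriers load and that the ketosynthase is primed, and search for longer products as well as diketides. If both reactions are empty, question the ketosynthase fragment too, and test the whole enzyme.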